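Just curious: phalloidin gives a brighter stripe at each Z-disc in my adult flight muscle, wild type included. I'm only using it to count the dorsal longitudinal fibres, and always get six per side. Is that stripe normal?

Yes, that's normal. Thin filaments from neighbouring sarcomeres overlap where they anchor in the Z-disc, so phalloidin often gives a brighter stripe there. Six dorsal longitudinal fibres per side is also the expected number, so carry on counting as you are.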